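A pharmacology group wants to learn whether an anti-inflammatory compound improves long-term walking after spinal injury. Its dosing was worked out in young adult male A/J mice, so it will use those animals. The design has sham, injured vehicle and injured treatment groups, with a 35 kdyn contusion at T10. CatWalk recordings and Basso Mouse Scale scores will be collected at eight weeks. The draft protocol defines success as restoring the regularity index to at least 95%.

Make girdle support the primary gait outcome and four-paw support the secondary one, and judge recovery against concurrent A/J shams.

**Question 1. Why could the draft protocol reject a compound that works?**

**Answer.** An A/J mouse with an intact cord has a regularity index of roughly 50%, so even complete recovery would fall far short of 95%. Lowering the target does not solve this. Mild contusion may leave the already irregular step order about where it was, giving the compound no gap to close. Print position and stride length are also unusual in healthy A/J mice and make poor substitutes. The lasting deficit tends to appear in the combinations of paws that carry the body.

**Question 2. How should the group measure the new outcomes and size the experiment?**

**Answer.** Girdle support is 100 × time on only the two forepaws or only the two hindpaws / total time analyzed. Four-paw support uses time on all four paws as the numerator. Confirm that each mouse steps on its soles, then average at least three uninterrupted crossings.

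These choices rest on narrow evidence about detecting injury, so first pilot sham and untreated injured mice at eight weeks. Demote any measure on which they look alike. Use the pilot to estimate the standard deviation and the injury gap. For 80% power at two-sided α = 0.05, each group needs about 16 × (SD/difference)² mice. The difference here is the treatment benefit, so detecting half the injury gap takes four times as many mice as detecting all of it.

**Question 3. What would count as convincing improvement?**

**Answer.** Vehicle mice should differ from shams, and treated mice should differ from vehicle mice in the direction of the shams. Use two-sided tests without presuming which way injury shifts support. Repeat the analysis with speed as a covariate, because a compound that merely slows walking will increase multi-paw support. Finally, compare with the Basso scores. If vehicle mice remain impaired in the open field but match shams on the walkway, the gait measure is probably too insensitive to judge the compound.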